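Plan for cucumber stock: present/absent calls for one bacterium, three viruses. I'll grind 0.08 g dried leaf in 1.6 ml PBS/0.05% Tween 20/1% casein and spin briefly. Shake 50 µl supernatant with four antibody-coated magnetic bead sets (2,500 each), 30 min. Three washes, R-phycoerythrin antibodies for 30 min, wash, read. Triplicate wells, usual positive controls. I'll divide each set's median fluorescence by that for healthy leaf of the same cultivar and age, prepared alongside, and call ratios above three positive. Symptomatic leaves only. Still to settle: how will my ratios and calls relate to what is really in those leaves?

The calls should match what is in the leaves. A leaf made symptomatic by one of the four targets should give a ratio above three, usually well above, on that bead set, while absent targets should sit near one. Mixed infections should raise each relevant set.

Could the crude extract hide a target or mimic one? It would have to suppress most of a strong signal or triple the background. Symptomatic tissue usually carries abundant antigen, the leaf is extracted at 1:20, and casein and Tween limit nonspecific sticking. Three washes remove pigments and other soluble material before the reporter goes in. Remaining background should be largely shared by the matched healthy leaf, so the ratio allows for it. Interference is therefore unlikely to flip a call.

Ratios won't be direct measures of pathogen load, since antibodies differ and signals saturate, but I only need presence or absence. I'll run it as planned and, with positive controls working and triplicates agreeing, score each target against the threefold cutoff.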